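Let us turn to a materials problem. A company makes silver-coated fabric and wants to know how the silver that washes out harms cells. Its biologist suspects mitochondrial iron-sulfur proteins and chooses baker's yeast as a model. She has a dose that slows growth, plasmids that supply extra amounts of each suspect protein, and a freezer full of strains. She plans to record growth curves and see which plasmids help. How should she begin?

She should begin with the host, because the healthiest strain may hide the answer. Under copper stress, extra ferredoxin protects BY4741, whose respiratory regulator Hap1 is defective, yet gives no visible benefit once Hap1 works. Keep the weakness mild, since removing antioxidant enzymes can cancel or invert protection. This is unproven for silver, so she should first compare a likely target against empty vector in both BY4741 and Hap1-proficient W303, then screen wherever protection appears. If she needs a robust strain, she should partly disable each candidate and look for sensitivity at a barely inhibitory dose.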